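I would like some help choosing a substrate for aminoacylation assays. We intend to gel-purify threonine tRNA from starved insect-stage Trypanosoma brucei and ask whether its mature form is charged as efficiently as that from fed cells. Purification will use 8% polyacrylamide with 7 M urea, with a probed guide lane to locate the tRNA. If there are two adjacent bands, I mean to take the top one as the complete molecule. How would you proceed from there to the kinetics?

Establish which band ends in CCA before you cut your substrate out. Deacylate some fed and starved RNA with mild alkali, then run it with and without ligation to an adapter, using a splint that recognizes only the full tail. Probe the tRNA-Thr body. The band that ligation displaces is the one you want.

Expect it to be the lower one. In these starved cells, tailless tRNA-Thr runs above intact tRNA-Thr on your gel, although it is three nucleotides shorter. The missing tail is presumably what slows it. Taking the top slice would give you molecules without the site where threonine attaches, and their failure to charge would look like a defect in mature tRNA.

If the ligation gives no clear answer, measure its efficiency and sequence each excised band. Otherwise, cut the tailed band narrowly, elute it, and rerun a little to check for carryover from its neighbour. Refold the fed and starved preparations identically and match their concentrations.

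Run the kinetics only on the band shown to carry CCA.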